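A "transfer-deficient" ATG2A protein can reach its proper location yet struggle to catch a second membrane. Since its normal work includes both bridging membranes and moving lipids, its failure cannot be pinned on lipid movement alone.

Alanine substitutions intended to prevent phosphorylation can likewise weaken binding at neighbouring motifs, probably by removing contacts just outside the recognised core. Either alteration can harm a second function that nobody set out to test.

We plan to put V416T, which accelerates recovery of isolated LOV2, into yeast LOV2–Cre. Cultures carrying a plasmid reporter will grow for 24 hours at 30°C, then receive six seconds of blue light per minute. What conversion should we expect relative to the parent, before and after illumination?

Any prediction from one known effect overlooks whatever else the residue supports. Recovery is the target here, like transfer or phosphorylation, and the dark cage is the possible collateral loss. Escaped Cre would convert cells throughout growth, making light induction look stronger than it is.

Expect higher starting conversion: V416T can leak markedly, and recovery mutations often damage this switch. Lit conversion cannot be predicted from published rates, since even intact fusions can show much smaller kinetic changes. Results differ among labs, so check yours.

1. Grow V416T, T418S and the parent equally long, lit and unlit.
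2. Measure the conversion ceiling, and report dark conversion alongside (light − dark)/(ceiling − dark).
3. Discard leaky or unresponsive variants, then estimate the survivors' deactivation using 10- and 60-second pulse periods.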